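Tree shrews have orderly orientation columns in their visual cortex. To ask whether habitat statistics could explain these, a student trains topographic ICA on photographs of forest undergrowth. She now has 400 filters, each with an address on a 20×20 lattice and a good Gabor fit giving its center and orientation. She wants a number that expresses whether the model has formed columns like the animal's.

Most people would first measure orientation similarity between lattice neighbors. Consider, though, how neighbors arise. In cortex, receptive-field position varies smoothly with tissue position, so columns should imply clusters in visual space. In this model, neighbors merely have correlated energies. Remote lattice clusters can therefore overlay one image location with conflicting orientations. The implication breaks, so clustering must be measured at the fitted centers, plotted unsmoothed and colored by orientation.

Now take one of K equal orientation ranges, containing M units, and divide the image patch into B ≈ M equal bins. Perfectly regular placement gives each bin a share of 1/B. The divergence of the actual shares p is therefore D = Σ p log(p/(1/B)) = Σ p log(pB), summed over occupied bins.

Chance also produces lumps, so rank D against 10,000 uniform scatters of M points, for K = 4, 5 and 6. Middling or low values count against columns, provided that planted columns are detectable. High values could reflect uneven placement overall, which shuffling orientations among the centers controls for.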